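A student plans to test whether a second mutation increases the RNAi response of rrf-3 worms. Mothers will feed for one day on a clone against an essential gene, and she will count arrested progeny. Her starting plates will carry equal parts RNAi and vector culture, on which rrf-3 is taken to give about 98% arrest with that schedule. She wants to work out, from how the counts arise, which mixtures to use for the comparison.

Run a conventional wide dilution series downward from the 50% mixture, keeping the feeding schedule fixed. The reasoning follows from what each count represents.

A larva arrests when knockdown leaves too little gene product for development. Larvae vary in exposure and response, so the arrested fraction is the share that passes this point. An enhancer increases that share. If the single mutant's fraction is p, the largest visible increase is 1 − p, which here is only two percentage points. The assay must therefore be weakened.

How far should she go? Sometimes a modest protocol change removes nearly the entire phenotype. In lin-35 worms, a 2:1 cel-1:vector mixture combined with 24-hour adult feeding takes arrest from nearly complete to about 5%. When arrest collapses between 100% and 67% culture on a single schedule, wide steps skip the transition and fine ones are appropriate.

Her arrest, however, is still near complete at 50% culture on the schedule she will use. Whatever the curve's shape, its falling part lies at some lower dose, and wide steps locate it efficiently. This gives the procedure:

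1. Match the RNAi and vector cultures by OD600, so that volume fractions reflect bacterial proportions.
2. Seed 50%, 25%, 12.5%, 6.25% and 3.125% RNAi culture, plus vector alone.
3. Feed age-matched rrf-3 mothers for the planned day at one temperature, collect a short egg lay on fresh plates of the same food, and remove them.
4. When the vector controls reach adulthood, divide arrested larvae by total progeny. Extend the series if every mixture remains saturated.
5. Choose a mixture well below saturation, for which the usual half-maximal point serves well.

She should then compare the double with both singles on that mixture, giving each genotype its own vector control.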